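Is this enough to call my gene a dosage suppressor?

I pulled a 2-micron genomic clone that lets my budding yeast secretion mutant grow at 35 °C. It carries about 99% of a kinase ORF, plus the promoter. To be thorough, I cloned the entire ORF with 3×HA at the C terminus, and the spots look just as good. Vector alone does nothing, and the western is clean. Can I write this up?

Not yet. If the missing 1% includes the stop codon, your library kinase runs on into vector sequence. HA changes the same end, and either change might create rescue that wild-type kinase cannot provide at all. Neither a western nor empty vector would reveal that.

Sequence across both insert boundaries and work out the actual protein, down to its first stop. Most importantly, put the whole gene, untagged and with its own promoter and 3′ UTR, into that vector. Spot all four strains together. Call it dosage suppression only if this version rescues about as well.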